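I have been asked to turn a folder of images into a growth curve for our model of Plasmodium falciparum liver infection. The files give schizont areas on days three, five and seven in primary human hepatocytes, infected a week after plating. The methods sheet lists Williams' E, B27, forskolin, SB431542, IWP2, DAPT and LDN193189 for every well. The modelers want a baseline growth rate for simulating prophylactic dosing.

Every well received all five maintenance compounds. That blend preserves hepatocyte differentiation but probably stunts schizonts, despite containing three individually helpful ingredients, so my baseline could be too slow. The penalty is too uncertain to correct by calculation. I will request matched wells, from one donor and sporozoite batch, containing B27 base, each additive alone, or the blend. For growth, 0.5 µM IWP2 is the likeliest choice. Unless the blend beats both the base and the best single additive on late schizont area, I will fit the curve to the better condition.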